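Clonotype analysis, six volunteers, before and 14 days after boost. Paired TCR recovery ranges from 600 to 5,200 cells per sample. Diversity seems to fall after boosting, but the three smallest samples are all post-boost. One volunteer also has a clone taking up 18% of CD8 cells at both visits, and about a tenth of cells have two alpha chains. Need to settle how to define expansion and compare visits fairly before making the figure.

I'll define expansion clone by clone within each volunteer, and compare diversity only at equal cell numbers. The apparent fall can't be trusted yet, because smaller samples contain fewer clonotypes and my three smallest are all post-boost.

Clonotypes come first. I'll match on V gene, J gene and CDR3 nucleotide sequence for both chains, pooling each volunteer's visits for assignment. Two alphas in a tenth of cells is normal, so those stay, and cells missing one alpha can join a clone if the match is unambiguous. Cells with two betas and two alphas go as likely doublets. A beta-only rerun will show whether these choices matter.

For diversity, I'll downsample every sample to 600 cells 1,000 times and report mean Shannon and inverse Simpson diversity, giving six paired differences. CD4 and CD8 cells should also be analysed separately, at their own common depth, since a shift in their ratio can mimic a change. If the fall disappears, depth explains it. If the subsets get too small, I'll rarefy within each volunteer's pair instead. With six pairs, a two-sided Wilcoxon test can't go below 0.031, so effect sizes matter more.

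For expansion, I'll use Fisher's exact test on each clone's full counts against its subset total, requiring an FDR below 0.05, at least a twofold rise and at least five post-boost cells. Running the same rule in reverse gives a rough background. Clones absent at baseline are only "newly detected", since even one at 0.5% is missed about 5% of the time in 600 cells.

The 18% clone is pre-existing and stable, perhaps CMV-driven, so it doesn't count as boosted. It stays in, with diversity checked with and without it.

The figure will show paired rarefied diversity and a pre versus post frequency scatter per volunteer, with expanded clones coloured and cell numbers printed. I'll call them "expanded after boost", since vaccine specificity needs tetramers or peptide stimulation.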